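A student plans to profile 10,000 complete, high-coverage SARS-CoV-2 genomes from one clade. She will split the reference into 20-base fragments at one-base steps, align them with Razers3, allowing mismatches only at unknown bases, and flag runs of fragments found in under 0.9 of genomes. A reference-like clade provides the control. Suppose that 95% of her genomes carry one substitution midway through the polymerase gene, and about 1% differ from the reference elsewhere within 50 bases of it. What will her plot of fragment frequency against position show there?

Let's draw the substitution and slide a 20-base window across it. Exactly 20 fragments cover that base, and each fails to match the 95% of genomes carrying the change.

Could fragment length decide what we detect? Longer fragments do collect more neighbouring variants, but only about 1% of genomes have any nearby, whereas a false flag needs over 10%. Could a fragment match elsewhere and fill in the dip? We have about a trillion possible 20-mers and only 30,000 positions in a largely nonrepetitive genome, so that is very unlikely.

What else differs between our clade and the control? Sequencing gaps may differ, and since unknown bases count as matches, that error need not cancel. But to erase the flag, roughly 90% of carriers would need an unknown call at this very site, which is implausible in complete, high-coverage genomes.

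So we expect a sharp, flat-bottomed trough at about 0.05, spanning 20 consecutive fragments. If we plot by start position, it runs from 19 bases before the substitution to the substitution itself. The flanks stay at about 0.99 to 1, the control stays near 1 throughout, and the run is clearly flagged.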